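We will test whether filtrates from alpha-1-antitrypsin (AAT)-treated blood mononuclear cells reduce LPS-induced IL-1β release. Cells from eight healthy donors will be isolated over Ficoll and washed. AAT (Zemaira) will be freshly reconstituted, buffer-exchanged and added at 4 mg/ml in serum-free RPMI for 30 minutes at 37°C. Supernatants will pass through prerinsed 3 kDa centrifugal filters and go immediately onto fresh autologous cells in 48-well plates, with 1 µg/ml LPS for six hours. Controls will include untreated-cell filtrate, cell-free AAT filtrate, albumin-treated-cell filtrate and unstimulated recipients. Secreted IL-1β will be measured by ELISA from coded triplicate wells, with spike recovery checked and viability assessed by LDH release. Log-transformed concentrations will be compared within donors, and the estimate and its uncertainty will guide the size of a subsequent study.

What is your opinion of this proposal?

The first thing to settle is whether LPS alone will release enough IL-1β for a reduction to be seen. Macrophages usually need a second stimulus such as ATP, but fresh human monocytes can process and secrete IL-1β in response to LPS alone. Your freshly isolated mononuclear cells contain those monocytes, and six hours should give a measurable signal. Adding ATP would therefore change the question unnecessarily. Serum-free medium lacks LPS-binding protein, which matters at low doses, but 1 µg/ml should largely overcome that dependence.

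Carryover is the next concern. AAT is about 52 kDa and should be retained by a 3 kDa membrane, while buffer exchange removes formulation excipients and prerinsing removes membrane preservatives. The cell-free AAT filtrate would expose any remaining effect from leakage or small contaminants. Untreated-cell filtrate covers ordinary conditioning of the medium, and albumin covers a general response to a high protein load. Thirty minutes is also unlikely to exhaust nutrients at usual cell densities.

A small mediator might decay, stick to the membrane or remain bound to AAT. Immediate transfer limits decay, and the other losses would narrow the meaning of a negative result without invalidating it, because your question concerns activity in the filtrate. Likewise, a factor that blocks only ATP-triggered release could be missed, but that lies outside your stated aim. An apparent reduction could arise from toxicity or interference with the ELISA, which the LDH measurement and spike recovery address. Autologous recipients avoid donor mismatch, and comparisons within donors absorb much of the variation in monocyte numbers and LPS responsiveness.

I would go ahead as planned. I am fairly confident that the risk of a misleading result is low with these cells and controls, although whether the filtrate will be inhibitory remains open. Eight donors may give a wide interval, and carrying that uncertainty into the size of the next study is the appropriate use of it.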